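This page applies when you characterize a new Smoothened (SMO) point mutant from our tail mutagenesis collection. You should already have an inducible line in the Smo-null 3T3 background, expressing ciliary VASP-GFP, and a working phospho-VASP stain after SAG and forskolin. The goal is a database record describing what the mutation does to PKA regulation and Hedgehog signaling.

1. Write separate predictions for phospho-VASP and Gli1, because transcriptionally inactive SMO can still lower the stain, as W622A/R632A/R633A does.
2. Plate null, wild-type and A635S controls. A635S, built to make the pseudosubstrate phosphorylatable, is the one that weakens suppression, though not necessarily completely.
3. Stain cilia and measure Gli1 mRNA in matched wells, since neither result substitutes for the other.
4. Enter both outcomes, even when they conflict, so nobody mistakes suppression for activation.
5. Confirm both reference mutants' behavior yourself, because experience varies between labs.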